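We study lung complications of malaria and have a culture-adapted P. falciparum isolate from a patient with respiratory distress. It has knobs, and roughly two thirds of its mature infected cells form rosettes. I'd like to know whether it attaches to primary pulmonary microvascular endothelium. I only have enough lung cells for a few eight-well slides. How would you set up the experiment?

Put the isolate on your monolayers as unpurified rings and let it mature there overnight. Contact then precedes rosetting. Adding trophozoites for an hour can miss binding, probably because uninfected cells surround them, and purifying them merely produces clumps of infected cells.

Confirm at least 60% rosetting one cycle beforehand. Give each well 500 µL of synchronized culture at 5% parasitemia and 1% hematocrit. Leave heparin out of the endothelial medium, as it can inhibit attachment. Keep the slides at 37°C in 5% CO₂ until smears show healthy pigmented trophozoites.

Any binding will be fragile, so let gravity clear the loose cells. Detach the chambers and invert each slide on spacers in warm, bicarbonate-free RPMI, pH 7.2, for half an hour. Then fix, stain and count at least ten predetermined fields.

The evidence is narrow and labs disagree, so spend your first slides comparing ring and trophozoite starts, with positive and negative nonrosetting controls. Attributing binding to the rosetting variant requires immunostaining, and even then you won't have shown sequestration in lungs.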